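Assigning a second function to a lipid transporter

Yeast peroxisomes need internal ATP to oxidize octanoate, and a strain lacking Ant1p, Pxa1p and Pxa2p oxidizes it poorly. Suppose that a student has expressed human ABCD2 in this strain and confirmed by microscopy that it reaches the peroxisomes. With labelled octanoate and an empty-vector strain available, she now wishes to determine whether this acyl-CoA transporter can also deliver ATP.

Most workers would first induce peroxisomes with oleate. Cells turn this into oleoyl-CoA, however, an ABCD2 substrate that appears to compete with ATP and conceals the activity being sought.

Instead, use a promoter active without oleate, such as CTA1, and grow both strains overnight in 2% ethanol medium. Exclude fatty acids and the oleate ester Tween 80. Sufficient β-oxidation capacity remains to compare their octanoate oxidation per cell. Competition has not been demonstrated with purified protein, but it predicts that supplementing duplicate cultures with oleate will narrow ABCD2's advantage over vector.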